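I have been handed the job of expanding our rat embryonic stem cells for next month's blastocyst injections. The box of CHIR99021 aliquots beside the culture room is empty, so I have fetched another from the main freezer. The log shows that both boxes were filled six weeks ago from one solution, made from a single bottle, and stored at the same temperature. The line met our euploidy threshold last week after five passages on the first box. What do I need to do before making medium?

A karyotype reflects both the cell line and the inhibitor product it has been growing in. CHIR99021 from another supplier can roughly double aneuploidy in rat ES cells, sometimes worse, in around three passages, even with a similar purity label and healthy colonies. If this box held a new product, I would keep it away from the working stock, divide a karyotyped vial between old and new inhibitor for at least three passages, and compare G-banded metaphases. I would consider doing that for a new lot too, although that precaution is an extrapolation.

So has the source changed? According to the log, it has not. Both boxes contain the same solution from the same bottle, with the same age and storage temperature. Whatever impurities are present were also there during the five passages before last week's acceptable result. A split culture would compare the material with itself.

I will make medium at the usual concentration and start expanding today. I will note the supplier and lot, and book the normal karyotype before injection, since abnormalities can still arise in any culture.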